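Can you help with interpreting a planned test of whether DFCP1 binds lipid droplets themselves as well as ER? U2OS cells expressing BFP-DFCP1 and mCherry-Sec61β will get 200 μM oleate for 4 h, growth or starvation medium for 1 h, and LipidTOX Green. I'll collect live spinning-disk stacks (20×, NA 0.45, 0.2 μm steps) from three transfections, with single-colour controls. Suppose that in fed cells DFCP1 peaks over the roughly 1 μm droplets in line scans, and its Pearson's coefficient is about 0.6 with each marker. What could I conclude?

I'll start with what each ingredient does besides its job. Oleate makes droplets, but they grow from the ER and often remain cupped by it, so it also creates closely apposed membranes. Sec61β marks that wrapping ER along with the rest. Transfection raises DFCP1 levels, which may itself increase ER-droplet contact. Starvation medium induces autophagic DFCP1 puncta on the ER, while growth medium should largely avoid that complication. LipidTOX fills the oil core, so it marks a different place from the surface where a protein would bind. The single-colour controls should deal with any leakage into the other channels.

Then there is the objective, which also blurs everything it collects. At NA 0.45, I estimate lateral resolution at roughly 0.6 to 0.8 μm and axial resolution at 5 μm or more, comparable to the cell's thickness. Steps of 0.2 μm only sample that blur more finely. Wrapping ER lies roughly 10 to 30 nm from the droplet, at least twenty times closer than I could resolve.

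A coat on a 1 μm droplet would therefore blur into a spot over its core, and so would an ER cup or a contact site above it. All of these predict my line scan. Coefficients of 0.6 with both markers could likewise arise from a purely ER protein enriched near droplets, helped by all three signals being stronger in thick perinuclear cytoplasm.

I could conclude only that tagged DFCP1 is enriched at or near droplets in fed cells, with binding to the droplets themselves unresolved. A 1.4 NA objective would reveal rings and show whether DFCP1 extends where Sec61β is absent, but even that cannot separate tightly apposed membranes. To settle it, I would use immunogold or APEX electron microscopy to look for DFCP1 on ER-free droplet surface, or test purified protein on artificial phospholipid-coated droplets.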